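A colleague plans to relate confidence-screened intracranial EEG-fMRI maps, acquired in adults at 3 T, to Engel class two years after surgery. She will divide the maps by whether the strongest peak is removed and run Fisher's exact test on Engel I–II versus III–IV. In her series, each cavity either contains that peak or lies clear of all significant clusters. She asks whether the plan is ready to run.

A two-way split causes trouble when the spared group includes operations that removed a weaker cluster. Those patients often do well, so counting them with patients whose clusters were all missed produces wrong predictions of failure. Cavities that clip the strongest cluster while narrowly missing its peak would also need to be set aside as indeterminate.

Neither occurs in this series. Every cavity that misses the peak misses all significant clusters, so her groups are already the fully concordant and fully discordant extremes. Finer categories would be empty, and the table would be identical.

She can read a spared peak here as a warning of poor outcome, while remembering that removing it is no guarantee, with good outcomes expected for only about half of such maps. The association is retrospective and differs between labs, so before using it for individuals she should check that her own spared-peak patients, each counted once, are numerous enough and really do badly.

The analysis needs no change, and she should run it as planned.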